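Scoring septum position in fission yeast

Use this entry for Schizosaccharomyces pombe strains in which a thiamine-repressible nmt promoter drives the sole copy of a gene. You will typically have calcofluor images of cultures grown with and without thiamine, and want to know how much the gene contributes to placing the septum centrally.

1. Integrate a copy with its own promoter and terminator, so that rescue can tie defects to the gene.
2. Image this add-back, the nmt strain and wild type in both media. The promoter swap alone can misplace septa despite normal growth and mRNA, which comparing media would miss.
3. Divide the nmt strain's fraction of central septa by wild type's in each medium. Without thiamine this gives the starting defect, and with thiamine the total.
4. Count a starting defect that is rescued as gene function, even if thiamine adds nothing.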